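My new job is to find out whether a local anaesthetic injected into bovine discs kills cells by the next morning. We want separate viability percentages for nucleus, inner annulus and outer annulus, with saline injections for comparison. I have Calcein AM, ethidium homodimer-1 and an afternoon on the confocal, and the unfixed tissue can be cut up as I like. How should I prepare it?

To score as alive, a cell must convert a substrate, and that substrate must first get through whatever surrounds it. Failed delivery and absent activity give the same blank. I'm reminded of intact yeast carrying a plant enzyme: they can show no conversion of one herbicide that their isolated membranes readily oxidize, probably because it enters poorly. Other herbicides work, so one compound can't vouch for another.

My substrate is Calcein AM, and my likely obstacle is the outer annulus matrix. Good ethidium staining won't prove that both dyes got in. If only green is lost, I could report a dead outer ring and overlook any real drug effect there.

That selective loss is known in this tissue, with penetration the probable cause. Small pieces of healthy outer annulus can read about 3% viable when stained directly, versus about 90% after collagenase. So I'll cut 3–5 mm pieces, keep the regions apart, and give them 1 mg/mL Collagenase P in serum-free DMEM for 1 hour at 37°C. An hour in 6.3 µM Calcein AM and 0.8 µM ethidium follows. A dead control would pass either way, so I'll also run fresh tissue from all three regions, each of which must top roughly 85%.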